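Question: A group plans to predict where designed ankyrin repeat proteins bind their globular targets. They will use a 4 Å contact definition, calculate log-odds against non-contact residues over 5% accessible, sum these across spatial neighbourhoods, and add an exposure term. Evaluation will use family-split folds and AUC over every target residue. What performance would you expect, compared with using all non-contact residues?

Model answer: The training comparison is narrower than the evaluation. Whenever readily rejected examples are omitted from training alone, a score can lose the very information that would have rejected them.

Here those examples are the targets' cores, whose composition differs markedly from any surface. In antibody epitope prediction, that difference provides much of the power of summed log-odds, and an exposure term only incompletely replaces it. A lower AUC is therefore the reasonable suspicion, and it could be misread as showing that these sites are unpredictable. These binders may have stronger preferences of their own, however, so the outcome is uncertain.

The group should default to a background that includes buried residues. They should fit both tables on the same folds, retune the radius and exposure weight for each, and compare family-averaged AUCs in pairs. If the suspicion is right, the unfiltered table should lead even with exposure added, and it should stay unless beaten.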